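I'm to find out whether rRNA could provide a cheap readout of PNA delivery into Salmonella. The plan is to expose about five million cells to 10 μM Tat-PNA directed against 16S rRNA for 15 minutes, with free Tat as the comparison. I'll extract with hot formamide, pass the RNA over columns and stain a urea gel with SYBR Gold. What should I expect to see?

The reagent whose action I want to detect goes into the harvest along with the cells. So it has two chances to affect my readout, once while they are alive and again while I take them apart. A control containing only part of the reagent won't necessarily expose the second, since a whole molecule can behave unlike its components.

In fact, I should expect a very persuasive gel. Tat-PNA followed by hot formamide gives a large change in the apparent size of both 16S and 23S, which persists through cleanup, while free Tat should look normal. I could easily call that delivery and target binding. But scrambled Tat-PNA shifts the bands too, and lysozyme extraction leaves them in place. Perhaps conjugate sticks to the RNA, though that is untested. Either way, the shift wouldn't show that the PNA reached its target in a living cell.

I need to establish the extraction with each intact conjugate before building an assay on it. I'll add scrambled Tat-PNA and untreated cultures, then split everything between formamide and 0.5 mg/mL lysozyme in TE, pH 8.0, for five minutes at room temperature. Both sets get the same columns and 80 ng per lane. Any shift that the scrambled conjugate reproduces and lysozyme abolishes goes down as an artifact, and I'll look for a delivery readout only in the lysozyme preparations.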